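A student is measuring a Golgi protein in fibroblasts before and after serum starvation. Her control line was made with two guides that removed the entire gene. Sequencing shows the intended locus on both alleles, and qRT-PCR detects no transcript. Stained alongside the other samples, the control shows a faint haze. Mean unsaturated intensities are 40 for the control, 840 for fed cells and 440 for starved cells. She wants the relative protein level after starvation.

Question 1. When might weak staining in an edited line represent real protein?

Answer. It might when an edit destroys the start codon or shifts the frame just after it while leaving a transcript. Up to roughly a tenth of normal protein can persist, probably through downstream initiation, despite intervening out-of-frame ATGs and negative discovery proteomics. That amount is based on limited evidence, and such lines need comparison with an independent null lacking the transcript.

Question 2. Does that concern apply to this student's haze?

Answer. It does not. Her whole gene is gone, the locus has been verified, and no mRNA is detectable. There is no downstream coding sequence left to translate. The haze is background, and she can use the line as her blank without making another control.

Question 3. What result should she report?

Answer. She should subtract the control from both readings in the usual way, giving (440 − 40)/(840 − 40) = 0.50. By this measurement, starved cells contain about half as much of the protein as fed cells.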